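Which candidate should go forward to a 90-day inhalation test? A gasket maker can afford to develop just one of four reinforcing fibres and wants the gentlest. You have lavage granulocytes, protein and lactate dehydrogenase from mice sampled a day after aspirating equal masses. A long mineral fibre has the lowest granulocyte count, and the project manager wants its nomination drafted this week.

Hold the nomination until you have examined unlavaged lungs taken one day after the same dose. Washing retrieves only free cells from spaces the fluid can enter. A fibre that badly congests the lung may therefore come last in the counts, and you could advance your worst candidate. Protein and lactate dehydrogenase can miss the same damage.

Assign lavage and histology mice to each candidate and to vehicle, short-fibre and long-fibre controls. Instil the histology lungs with 10% formalin, embed the lobes flat, and stain 4 μm sections with haematoxylin and eosin. Include all lobes, since lesions are patchy. Have coded slides graded on a preset scale for infiltrates, early granulomas and interstitial thickening. Report fibre numbers too, as equal masses can hide severalfold differences.

Nominate a fibre as mild only if it is low on both measures. List any with severe lesions and modest counts as unresolved. Support for this bias is limited and its size is unknown, so do not adjust the counts. Long-term safety will also depend on biopersistence and exposure.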